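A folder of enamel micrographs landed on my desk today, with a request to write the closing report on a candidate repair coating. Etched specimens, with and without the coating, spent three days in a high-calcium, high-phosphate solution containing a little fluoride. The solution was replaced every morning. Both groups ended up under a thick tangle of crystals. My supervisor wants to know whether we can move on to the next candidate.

I cannot reject the coating yet. Such a supersaturated solution probably throws down mineral by itself, fast enough to swamp even a capable template. Neither the fluoride nor the morning changes rule that out, and a tangle on both groups makes me suspect the liquid.

I will rerun both groups on newly etched specimens in artificial saliva, where deposition is slower, with daily changes for roughly six days. Then I will fracture them and look for aligned growth extending from the enamel on coated specimens alone. My explanation is only an inference, so the report waits for that check.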